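Seeing clots shrink under GsMTx-4, you might put the entire loss down to the force-sensitive channels it blocks. You would be overlooking a platelet ATP receptor, which also builds clots and is also inhibited.

Likewise, seeing a protein build up in the Golgi under prolonged bafilomycin, you might doubt that it normally reaches lysosomes. But the drug probably traps it there, since both compartments use the pump it inhibits. Both readings forget a second site of action.

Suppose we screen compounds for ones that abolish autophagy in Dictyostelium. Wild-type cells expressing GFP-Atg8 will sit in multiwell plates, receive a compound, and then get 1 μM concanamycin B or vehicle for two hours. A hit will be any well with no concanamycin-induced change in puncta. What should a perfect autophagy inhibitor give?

Predicting zero assumes that our blocker changes the count by one route alone. Yet, as with the receptor and the Golgi, something else can respond. At two hours, concanamycin mildly alters counts in cells without autophagy, probably through other structures that bind the reporter. The analogies cannot tell us the direction, but either way we could discard our best compound.

So before screening, put GFP-Atg8 into an atg1 knockout. Compare drug with vehicle in both strains every 30 minutes for two hours. Wait long enough for impaired lysosomes and dependable wild-type accumulation, and finish before the knockout reacts, even if the block is partial. At that exact time, confirm that the knockout's confidence interval excludes changes big enough to cost you a hit.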